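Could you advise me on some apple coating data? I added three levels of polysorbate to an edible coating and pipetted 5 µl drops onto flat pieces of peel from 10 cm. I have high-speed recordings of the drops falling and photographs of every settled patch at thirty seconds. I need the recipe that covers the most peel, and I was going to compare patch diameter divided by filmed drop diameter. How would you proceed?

Trace the patches in your thirty-second photographs and choose by mean area, since every drop delivered the same amount. Your proposed ratio is risky because pipetted surfactant mixtures can enclose air, especially at higher concentrations. The filmed drop is then oversized, and its score can sink even as coverage grows.

To normalise an area A, divide √(4A/π) by the diameter of the liquid alone, (6V/π)^(1/3), which is 2.12 mm for 5 µl. Evidence from other formulations is slim, so check your recordings for bubbles and for drops wider than that.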